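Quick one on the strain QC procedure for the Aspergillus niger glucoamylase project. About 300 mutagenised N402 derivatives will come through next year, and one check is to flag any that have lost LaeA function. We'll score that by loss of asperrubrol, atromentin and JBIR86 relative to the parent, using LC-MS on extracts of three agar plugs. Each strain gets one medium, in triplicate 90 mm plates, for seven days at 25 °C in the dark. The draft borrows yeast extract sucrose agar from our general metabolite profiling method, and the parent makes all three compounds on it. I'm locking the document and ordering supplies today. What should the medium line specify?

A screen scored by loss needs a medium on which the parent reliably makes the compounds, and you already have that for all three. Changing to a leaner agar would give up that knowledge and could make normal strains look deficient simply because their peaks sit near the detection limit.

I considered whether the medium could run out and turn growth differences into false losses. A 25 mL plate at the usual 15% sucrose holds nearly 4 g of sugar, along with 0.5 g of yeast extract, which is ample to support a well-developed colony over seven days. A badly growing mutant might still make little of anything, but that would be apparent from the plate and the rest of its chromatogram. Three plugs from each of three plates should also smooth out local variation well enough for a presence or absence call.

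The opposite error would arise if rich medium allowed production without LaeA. Suppose it did: what would you see? The defective strain would show all three peaks, its replicates would agree, and it would pass. Production by the parent says nothing about this, because the parent's LaeA works. These pathways also respond to nutrition, and a medium chosen to draw out as many metabolites as possible is a plausible place for a regulator to become dispensable. Weak parental peaks on a leaner agar would be obvious on the first run, so that is the safer risk to take.

This favours a leaner medium, but cannot tell us which compounds escape control or on which recipe. That has been tested experimentally in A. niger, though the evidence is limited: strains lacking LaeA tend to keep all three markers on yeast extract sucrose and lose them on Czapek yeast autolysate agar, where the parent still makes them. The mechanism is unknown. Plating the parent and a deletion strain on both would show the difference.

Specify Czapek yeast autolysate agar (CYA), since the drafted medium risks passing defective strains. Confirm in the first batch that N402 makes the markers and a known laeA deletion loses them.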